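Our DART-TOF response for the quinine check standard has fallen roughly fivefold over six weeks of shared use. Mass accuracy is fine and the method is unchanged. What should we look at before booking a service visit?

A dirty inlet is the best bet, since shared use builds up deposits that cut transmission without affecting mass accuracy. First, though, run freshly prepared quinine beside the old solution. Quinine is light sensitive, and if the fresh one responds normally, you only need to replace the standard and store it in amber glass.

If both are low, compare the background ions with a file from six weeks ago. A similar fall points to the inlet or source. Let things cool, then clean or swap the ceramic transfer tube, if fitted, and wipe the outside of the orifice with methanol and water as the manual directs. If you find particles, ask who runs bare powders, tablets or dried leaves, as all can shed into the inlet. They could try enclosing them in a folded filter paper cone clamped on the gas axis, which retains solids while passing analytes.

Next, check source distance, alignment and sample position, because other users move them and a millimetre or two matters. Confirm that any interface pump is drawing properly, too.

If the response is still low, check for helium leaks or a cylinder change around when the decline began, and compare actual heater temperature and grid voltage with their setpoints. Normal background with weak quinine particularly suggests poor heating or sample placement. Rerun the standard after each change so you know what worked.

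Book service if none of this helps, or if vacuum readings remain abnormal, as the internal optics or detector may need attention. Low response with an electrospray source, if you have one, would support that.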